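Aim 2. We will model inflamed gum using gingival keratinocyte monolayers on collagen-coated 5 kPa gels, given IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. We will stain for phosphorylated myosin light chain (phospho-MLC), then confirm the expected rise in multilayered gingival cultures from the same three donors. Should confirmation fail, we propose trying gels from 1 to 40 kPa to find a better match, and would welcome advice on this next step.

Review. The fallback assumes that a single layer and a stack of cells differ mainly in the softness of their support. They also differ in what the cells hold on to. When a signal sits on different structures in two models, one treatment may strengthen it in the first and weaken it in the second.

Your monolayer cells all grip matrix, whereas the upper cells of the layered cultures grip each other. If inflammation loosens those contacts, a real fall in phospho-MLC could be dismissed as a failed confirmation.

Skin gives grounds for this suspicion. These cytokines raise phospho-MLC in epidermal keratinocyte monolayers from 0.5 to 50 kPa, yet lower it in reconstructed epidermis. Anchorage is a plausible but unproven explanation, and gum needs its own test.

I would replace the gel series with that test. Map both phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated layered cultures, then compare treated ones layer by layer, including the continuity of cell outlines. Confirm stimulation by IL-8 induction, run monolayers alongside, and calculate treated/control ratios within each model. Do not let disrupted junctions or nuclear YAP decide the matter, since in skin models both accompany either direction of myosin change.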